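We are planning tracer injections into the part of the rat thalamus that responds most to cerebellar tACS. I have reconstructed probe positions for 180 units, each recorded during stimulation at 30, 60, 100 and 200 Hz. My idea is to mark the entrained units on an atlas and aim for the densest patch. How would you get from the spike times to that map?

Your target depends on which units you count as entrained. Strongly driven thalamic cells often spike at two opposite points in the cycle, which is especially plausible around 100 Hz. Their phase vectors cancel, so ordinary phase-locking scores could erase your best patch from the map. For each unit at all four frequencies, take its N spike phases θ and compute both |mean(exp(iθ))| and |mean(exp(2iθ))|. The second makes opposite peaks add. Mark the unit if the higher value clears a conservative 4.2/√N, check its histogram, and map the responsive fraction at each site.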